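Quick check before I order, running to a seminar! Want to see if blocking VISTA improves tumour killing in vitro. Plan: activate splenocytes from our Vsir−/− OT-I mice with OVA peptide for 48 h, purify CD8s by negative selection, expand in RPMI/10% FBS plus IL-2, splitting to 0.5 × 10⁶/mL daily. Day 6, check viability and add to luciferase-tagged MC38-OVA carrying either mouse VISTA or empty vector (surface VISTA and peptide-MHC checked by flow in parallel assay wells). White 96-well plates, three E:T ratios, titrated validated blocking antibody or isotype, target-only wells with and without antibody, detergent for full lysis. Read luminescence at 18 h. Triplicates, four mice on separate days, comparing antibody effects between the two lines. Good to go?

Luminescence here reports luciferase activity in surviving tumour cells, so less light could reflect T-cell killing, slower growth or a direct antibody effect. Target-only wells with and without antibody address the latter two when they arise independently of T cells, and detergent defines the floor. Each line therefore has its own reference despite any difference in growth or reporter expression.

Antibody coating VISTA-positive targets could also recruit Fc-receptor-bearing killers and imitate successful blockade. However, peptide activation, CD8 purification and expansion should leave few NK cells or macrophages, making this an unlikely explanation. Any complement toxicity from the serum would appear in the target-only antibody wells.

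The knockout might seem to remove the antibody's target, but the experiment supplies VISTA on the tumour, where it acts as a ligand. Deleting Vsir does not delete proposed T-cell partners such as PSGL-1. It does prevent the antibody from acting directly on VISTA on the effectors, which simplifies interpretation. If tumour VISTA were doing nothing, antibody and isotype should differ little in either line. Genuine relief of suppression should instead give a dose-dependent gain in killing mainly in the VISTA line. The parallel flow measurements would reveal lost VISTA, endogenous expression in the vector line or unequal antigen presentation.

A real effect could be hidden if strong OT-I effectors destroyed nearly every target, but three E:T ratios give a reasonable chance of finding partial killing, and saturation would be evident against the detergent wells. VISTA binding to PSGL-1 is also favoured by acidity, so ordinary medium may understate that pathway. This limits how far a negative result extends to acidic tumours, but VISTA suppression is not necessarily confined to low pH, and acidifying the medium would itself disturb T cells and the reporter.

Go ahead and order as planned. It is fairly likely that this design will give an interpretable answer about blocking tumour-expressed VISTA under these conditions, although the effect itself may be small.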